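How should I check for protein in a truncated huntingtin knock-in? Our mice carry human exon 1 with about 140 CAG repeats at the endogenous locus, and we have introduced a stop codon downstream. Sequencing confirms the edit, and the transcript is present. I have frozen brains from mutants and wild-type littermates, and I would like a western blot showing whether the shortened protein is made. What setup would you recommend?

Probe with mEM48, starting at 1:50, to see both soluble fragment and aggregates. The obvious antibody, 1C2, can miss this scarce protein despite its long polyglutamine tract. Transfer to nitrocellulose, since PVDF can lose the fragment, and include the stacking region, where aggregates stay.

Look near 50 kDa on a Tris-glycine gradient, even if your allele encodes something considerably longer. On Tris-acetate, the band can approach 100 kDa, so run repeat-matched exon 1 transgenic lysate alongside. Experience varies between labs, so check that your setup detects that control and shows no matching wild-type band.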